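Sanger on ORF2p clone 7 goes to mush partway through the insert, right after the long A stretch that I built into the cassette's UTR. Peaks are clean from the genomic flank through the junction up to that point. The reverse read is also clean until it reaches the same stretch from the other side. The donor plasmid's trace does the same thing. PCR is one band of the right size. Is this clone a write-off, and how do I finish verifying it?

No, the clone is very probably fine. Polymerases slip on long A runs during PCR and cycle sequencing, producing molecules of slightly different lengths, so everything beyond the run reads out of register. Your donor plasmid does the same thing, and both reads fail at exactly that stretch, which is just what slippage predicts.

To finish, align the forward and reverse reads separately against the expected sequence. If together they cover both junctions and everything on either side of the run, all that remains unverified is the run itself. Fill any gaps with internal primers. To read outwards from the stretch, you can use an anchored oligo(dT) or oligo(dA) primer with one or two matching bases at its 3' end. Repeating the same reactions won't help.

Your single band argues against a large change, but wouldn't reveal a few As gained or lost. In a UTR that rarely matters, so I'd record the length as approximate and confirm that the cassette expresses.

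If the length does matter, amplify a short fragment across it with a fluorescent primer and size it by capillary electrophoresis beside the plasmid, comparing the main peak in each stutter cluster. Nanopore sequencing of the full amplicon is a convenient check on overall structure, but don't trust it to count a long homopolymer.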